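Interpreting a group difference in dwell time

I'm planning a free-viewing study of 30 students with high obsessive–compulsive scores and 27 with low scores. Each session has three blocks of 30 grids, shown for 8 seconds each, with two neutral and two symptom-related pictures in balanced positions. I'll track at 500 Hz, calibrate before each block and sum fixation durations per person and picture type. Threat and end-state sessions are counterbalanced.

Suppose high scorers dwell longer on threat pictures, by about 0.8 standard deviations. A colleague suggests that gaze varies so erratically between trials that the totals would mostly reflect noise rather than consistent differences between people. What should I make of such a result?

Picture the session from one student's seat. A grid appears, and her first glance goes wherever position, colour or habit pulls it. Over the next eight seconds she has time to inspect all four pictures and return to whichever holds her. Your colleague is right that any one trial will be erratic. But she does this 90 times, for 12 minutes of viewing, and with positions balanced the accidental pulls tend to cancel while a steady preference accumulates.

As a rough illustration, if stable differences between people explained only 5% of single-trial variance and the rest were independent noise, the 90-trial total would have a reliability of about 0.83. Even 2% would give about 0.65. The stable share would have to fall to around 1% before the totals were mostly noise. Such noise also widens the spread within groups, so it tends to shrink a standardized difference. You can check directly by correlating totals from odd and even trials within each group.

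By the third block she may be tired or less affected by the pictures. Recalibration limits tracker drift, counterbalancing spreads session-order effects across the groups, and habituation would most likely weaken the contrast. To manufacture your result, fatigue would have to make low scorers look away or lose tracking considerably more, which would lower their neutral dwell time too. Nothing here suggests that.

I would take the result as evidence that high scorers consistently dwell longer on these threat pictures, on average. With 30 and 27 students, 0.8 standard deviations corresponds to a t of about 3 and a rough 95% interval of 0.25 to 1.35. The size is imprecise, but trial-to-trial variability does not explain the difference away.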